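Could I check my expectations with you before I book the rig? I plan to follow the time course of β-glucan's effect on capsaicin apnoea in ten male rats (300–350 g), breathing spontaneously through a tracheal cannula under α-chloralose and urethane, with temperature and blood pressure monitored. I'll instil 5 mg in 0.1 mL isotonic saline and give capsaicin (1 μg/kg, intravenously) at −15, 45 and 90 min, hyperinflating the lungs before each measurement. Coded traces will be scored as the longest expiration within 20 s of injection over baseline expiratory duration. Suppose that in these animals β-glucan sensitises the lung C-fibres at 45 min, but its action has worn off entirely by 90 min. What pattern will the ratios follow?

Let's follow the signal from syringe to ratio. We put 0.1 mL into the trachea, where a little stays in the cannula and the rest spreads unevenly. That affects how many C-fibres meet β-glucan, but we are given that sensitisation occurs. Could the liquid itself sensitise them? It is only about 0.3 mL/kg, is isotonic, and has 45 minutes to disperse and be absorbed, while hyperinflation reopens collapsed regions. Any residue should be far too slight to imitate a clear enhancement.

Next, capsaicin passes through the right heart, reaches the lung endings within a second or two, and is diluted and metabolised. Could one challenge carry over into the next? At 1 μg/kg, with gaps of 60 and 45 minutes, we expect negligible accumulation or desensitisation.

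The volley then reaches the brainstem and prolongs expiration. Deepening anaesthesia could lengthen that pause, but chloralose and urethane are stable over this period, particularly with temperature and pressure maintained and no top-up just before a challenge. Drift would need to be substantial to hold the last response at the sensitised level. Finally, we divide by baseline expiration, roughly half a second. Using each challenge's own baseline allows for modest changes in breathing, and an apnoea of a few seconds fits easily inside our 20 s window.

So we expect a rise and a return. The ratio will already be well above one at −15 min, because capsaicin causes apnoea normally, will be clearly higher at 45 min, and will fall back to about its initial value, rather than to one, at 90 min.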